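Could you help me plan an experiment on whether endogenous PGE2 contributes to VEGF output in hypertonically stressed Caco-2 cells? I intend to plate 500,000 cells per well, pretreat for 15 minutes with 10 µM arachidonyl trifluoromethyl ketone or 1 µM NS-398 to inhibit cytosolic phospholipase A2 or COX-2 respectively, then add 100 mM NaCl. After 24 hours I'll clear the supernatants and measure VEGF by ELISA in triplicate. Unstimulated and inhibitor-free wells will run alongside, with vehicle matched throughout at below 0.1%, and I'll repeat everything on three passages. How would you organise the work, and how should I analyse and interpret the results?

The ELISA reports VEGF accumulated over 24 hours, so I first ask what else changes that amount. Adding 100 mM NaCl brings the medium to roughly 500 mOsm/kg, which Caco-2 cells generally tolerate, although growth may slow. Mimicking a halving of secretion would take substantial extra cell loss with an inhibitor. That seems unlikely at these doses, and viable cell counts would reveal it. The salt itself should barely affect a sandwich ELISA after dilution.

Next I imagine that PGE2 plays no part. The trifluoromethyl ketone could still change VEGF, because it also inhibits calcium-independent phospholipase A2 and restricts substrate for other eicosanoids. NS-398 at 1 µM is reasonably selective, making it a useful cross-check, but it lowers other prostanoids too. Attributing an effect specifically to PGE2 therefore takes an add-back.

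I would keep your design, crossing vehicle and each inhibitor with normal and hypertonic medium, at matched confluence and serum content. I'd start with fresh medium, leave the inhibitors in throughout, measure PGE2 in the same supernatants, and include inhibitor wells given PGE2 near the concentration that stressed cells produce. After normalising VEGF to viable cells and averaging triplicates, I'd analyse log values with passage as a block, testing the salt-by-inhibitor interaction in both directions.

If both inhibitors lower PGE2 and blunt the VEGF response, and add-back restores it, I'd conclude that endogenous PGE2 contributes. If they raise VEGF and add-back reverses that, PGE2 is acting as a brake. Unchanged VEGF despite suppressed PGE2 would argue against a substantial role, while an effect of the ketone alone would point towards other lipid mediators or an off-target action.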